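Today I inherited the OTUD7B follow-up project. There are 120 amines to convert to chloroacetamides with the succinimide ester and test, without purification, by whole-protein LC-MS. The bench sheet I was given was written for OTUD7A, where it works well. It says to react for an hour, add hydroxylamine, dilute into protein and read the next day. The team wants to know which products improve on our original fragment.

A rushed run could report no hits when the protein signal had simply vanished. Carried-over hydroxylamine can do that to OTUD7B even though OTUD7A tolerates it. I will first compare absolute signal after full assay incubations with DMSO, hydroxylamine alone, and quenched and unquenched amine-free mixtures. If hydroxylamine lowers it, I will skip the quench, provided the unquenched blank stays mostly unmodified. Otherwise I need less ester or purified products. Screening unquenched, I will track background in reagent-only wells, reject multiple labelling and confirm every hit as a purified compound.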